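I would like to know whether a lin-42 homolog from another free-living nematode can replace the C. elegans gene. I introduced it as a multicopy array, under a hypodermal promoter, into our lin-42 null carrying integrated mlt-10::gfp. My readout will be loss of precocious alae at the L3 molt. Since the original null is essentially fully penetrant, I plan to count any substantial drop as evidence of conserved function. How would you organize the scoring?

An animal scores as rescued whenever it fails to make adult ridges early, whatever the reason. Your recipient already has a possible reason, because mlt-10::gfp can leave only a minority of lin-42 nulls with precocious alae. Measured against the original null, an inactive homolog could look effective.

The essential change is to test rescue without that reporter. Cross it out, then compare the unmarked null with the unmarked null carrying your homolog. Score the marked recipient alongside them to learn what the reporter does alone.

If rescue is weak, add a promoter-only array. Extra promoter copies might soak up a factor needed for early alae, although that explanation is untested. Reporter interference is itself known from only one null allele, so let your controls decide.

Raise every strain uncrowded and fed from hatching, and verify your L3 molt landmark by tracking individuals. Plate over four times the number you need, to allow for larval arrest. Under DIC, record absent, partial and complete alae, then compare the any-alae and complete-alae fractions using Fisher's exact test. Twenty animals per genotype will reveal only large effects, so aim nearer 100 for partial rescue.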